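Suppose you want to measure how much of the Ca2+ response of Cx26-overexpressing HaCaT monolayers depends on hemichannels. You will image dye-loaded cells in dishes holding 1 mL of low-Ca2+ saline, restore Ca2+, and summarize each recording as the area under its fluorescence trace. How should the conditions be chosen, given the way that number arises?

Begin with what the number contains. If F0 is the baseline fluorescence, the area A is the sum of (F − F0)/F0 over all frames after addition, multiplied by the frame interval. A feature therefore contributes through both its height and its duration.

From a start of 60 µM Ca2+, the trace has two features. A spike comes within 20 seconds, and a broad wave peaks at 2–3 minutes. Roughly, A = spike area + wave area, and the wave carries much of the total because it lasts so long.

The evidence for hemichannel activity is the gap, G = A(unblocked) − A(blocked). Good conditions make G large compared with the scatter between cultures.

Lower Ca2+ opens more hemichannels, which suggests that it should enlarge G. That inference requires the rest of the response to stay intact, and in these cells it does not. Starting at 20 µM abolishes the wave, so a major term drops out and sensitivity falls sharply. The small area can then be misread as low channel activity. Drained internal stores, or weaker entry as the cells depolarize, might explain the loss, though neither idea has been tested.

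The procedure follows from the need to keep the wave and capture it.

1. Prepare replicate dishes with and without a validated hemichannel blocker, since G needs both.
2. Equilibrate them in 60 µM Ca2+ for 15 minutes at room temperature.
3. Record a baseline to obtain F0.
4. Add 2 µL of 1 M CaCl2 to the 1 mL, beside the field of view. This gives about 2 mM, and the wave needs more than about 0.5 mM.
5. Record for ten minutes so that the sum includes the wave.
6. Calculate A for each dish, and report the difference between the group means as the blocker-sensitive response from a 60 µM start.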